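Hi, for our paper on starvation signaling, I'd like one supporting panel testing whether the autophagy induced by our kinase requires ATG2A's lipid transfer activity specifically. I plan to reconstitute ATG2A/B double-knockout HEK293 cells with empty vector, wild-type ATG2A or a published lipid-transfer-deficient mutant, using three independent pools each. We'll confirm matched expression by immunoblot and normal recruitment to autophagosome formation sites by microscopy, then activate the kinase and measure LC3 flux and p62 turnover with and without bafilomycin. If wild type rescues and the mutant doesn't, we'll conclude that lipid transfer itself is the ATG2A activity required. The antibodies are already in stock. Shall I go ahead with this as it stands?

The proposed conclusion requires that the assay measure ATG2-dependent autophagy, that the mutant be present in the right place, and that it have lost lipid transfer alone.

The first two conditions are well covered. The double knockout removes compensation by ATG2B, and independent pools guard against clonal effects. Lipidated LC3 can accumulate without ATG2, but the bafilomycin comparison and p62 turnover distinguish accumulation from flux. Immunoblotting and microscopy exclude poor expression and gross mistargeting.

The third condition is weaker. ATG2A also tethers the endoplasmic reticulum to the phagophore and binds partners including ATG9A and WIPI4. Transfer-deficient mutants typically replace several hydrophobic residues lining the groove with charged ones, which could distort the rod or its membrane-binding tip. Because recruitment depends largely on the C-terminal region, such a protein could form normal puncta at normal abundance while its N-terminal end fails to engage the reticulum. Autophagy would then fail through defective bridging, giving exactly the result predicted for loss of transfer. A published transfer defect does not exclude this, and whether this particular mutant retains tethering and partner binding is not stated.

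That ambiguity matters because the claim singles out one activity among several. Resolving it would take evidence that the mutant still bridges membranes and binds its partners, which is considerable work for one supporting panel unless the original characterization already supplies it. The experiment remains informative without that work, provided the claim matches it.

The experiment should therefore go ahead, but with a narrower conclusion, since attributing failed rescue to lipid transfer itself risks overstating the result. The panel would show that kinase-induced autophagy requires ATG2A function and is not restored by a normally recruited, transfer-deficient mutant, consistent with a requirement for lipid transfer.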